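Hydrochloric acid is used to take a protecting group off a molecule and leave everything else alone. On a very electron-rich brominated ring, though, it can also remove the bromine or swap it for chlorine, probably by reversing the bromination. One compound goes in and three come out. Notice what's general here: a reagent acts on whatever is susceptible, and the resulting mixture may be your own creation.

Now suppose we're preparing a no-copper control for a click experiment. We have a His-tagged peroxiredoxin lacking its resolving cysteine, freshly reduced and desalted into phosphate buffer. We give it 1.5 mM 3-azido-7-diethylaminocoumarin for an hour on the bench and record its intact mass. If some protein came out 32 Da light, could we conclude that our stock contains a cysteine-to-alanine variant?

The arithmetic fits, but we've exposed an exceptionally reactive group to a large excess of reagent before looking. Our thiol is the vulnerable bromine, and our azide is the acid. So intact protein may read low, and we might throw away a pure stock. The chemist's example can't tell you which masses to expect, though. Those you have to learn.

An azidocoumarin at millimolar concentration can modify this cysteine in an hour at room temperature, with no copper and no alkyne. You can get a sulfenamide at +230.27 Da, which is the azide minus N₂, and sulfur loss at −32.06 Da. The latter's origin is unresolved, and it may be adduct breaking up in the instrument. So run vehicle-only protein, where a real variant would still show. Run thiol-blocked protein, where the adduct should vanish. Then soften the source, and if −32 falls as +230 rises, suspect fragmentation.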